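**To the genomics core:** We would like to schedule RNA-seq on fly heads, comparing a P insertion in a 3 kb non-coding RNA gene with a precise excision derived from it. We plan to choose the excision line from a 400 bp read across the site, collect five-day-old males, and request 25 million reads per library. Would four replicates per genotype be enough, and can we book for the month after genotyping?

**Reply:** All your control replicates will inherit one repaired chromosome, checked only where it was cut. Repair probably sometimes leaves changes outside so small an area, and replication cannot average away a defect that every sample shares.

In P excision lines, an intact site can coexist with an indel of a few bases 1–2 kb away, which could be well inside your RNA gene. Nobody knows how common this is. You could end up comparing two mutants and missing the very targets you want. Normal expression of the gene would not reassure us, because a small lesion need not change transcript abundance.

Four independent replicates are a reasonable start, but book after a fuller genotyping step. Keep several candidate lines, and send us overlapping amplicons from homozygotes spanning the whole transcript, its promoter and at least 2 kb either side of the insertion. Include matching sets from the parental stock and background strain. We will sequence all of them, whatever their size on a gel, and ask for a new PCR to confirm any difference. Once a line shows no new change across that region, call it precise and begin collecting heads.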